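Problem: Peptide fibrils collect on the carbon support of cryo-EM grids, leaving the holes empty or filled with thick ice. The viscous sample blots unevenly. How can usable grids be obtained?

I'd first dilute and shorten the fibrils, since a tangled network both clings to the carbon and resists blotting. Try 2-, 5- and 10-fold dilutions just before freezing, with vigorous pipetting or 10 to 30 seconds of bath sonication. Check by negative stain that the morphology survives, and aim to keep lengths of several hundred nanometers for helical reconstruction.

Next, tackle wetting and adsorption. Use freshly glow-discharged R1.2/1.3 or R2/2 grids, starting around 15 mA for 60 seconds. Apply 3 µL, wait 30 seconds, blot from the edge and reapply once or twice, so that the early applications saturate the carbon. For positively charged fibrils, glow discharge in amylamine can reduce sticking, and holey gold is also worth trying.

For thick ice, compare blots of 4, 7 and 10 seconds at 95 to 100% humidity. Blotting from the back only, on a Leica GP or manual plunger, often helps by drawing fibrils across the holes. Leave out any glycerol or sucrose.

Screen about six grids and let the atlases guide you. Thick ice with tangles calls for more dilution or fragmentation, thin ice with fibrils only on carbon calls for a surface change, and dry holes need less blotting. If the holes stay empty, use graphene oxide or 2 nm continuous carbon with roughly tenfold less sample, accepting some extra background.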